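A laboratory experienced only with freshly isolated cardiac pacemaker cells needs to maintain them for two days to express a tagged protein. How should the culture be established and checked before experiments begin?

Keep the usual isolation, but use sterile solutions and restore calcium gradually. Plate cells in a small droplet on laminin-coated glass (20 µg/mL), in M199 with 5% serum and a contraction inhibitor. For adult mouse cells, use 20 µM (S)-nitro-blebbistatin, since they tend to shorten and round up in 10 mM butanedione monoxime (BDM), and ordinary blebbistatin interferes with fluorescence imaging. This varies between laboratories and species, so compare inhibitors in a pilot.

After two hours, change gently to serum-free M199 containing the inhibitor, 0.1 mg/mL BSA, insulin-transferrin-selenium and antibiotics, at 37 °C in 5% CO₂. Transfection works poorly, so add adenovirus overnight, initially at an MOI near 100.

Before experiments, compare fresh cells with untransduced, tag-only and tagged-protein cultures at 48 hours. Score survival, length and spindle-shaped fraction across random fields, since a few good cells can hide widespread rounding. Wash out the inhibitor, then check beating rate, action potentials and funny current. Use the lowest viral dose giving detectable, correctly localised protein.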